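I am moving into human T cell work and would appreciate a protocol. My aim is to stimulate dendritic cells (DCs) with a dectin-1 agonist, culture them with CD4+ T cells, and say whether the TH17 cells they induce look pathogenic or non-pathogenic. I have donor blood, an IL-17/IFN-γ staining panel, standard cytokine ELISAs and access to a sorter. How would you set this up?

Your biggest decision is how long to leave the stimulated DCs alone. Many people add T cells within hours, which can make about three quarters of the IL-17+ cells express IFN-γ. Wait two days and you can expect nearer a fifth.

The probable reason is a slow relay. An early burst of IFN-β induces integrin β8, whose protein peaks around 16 h. Together, αvβ8 and MMP14 then free active TGF-β, which holds IFN-γ down. It arrives too late for T cells that have already begun responding.

1. From every donor, make three sets of DCs: resting, primed for 3 h and primed for 48 h.
2. Mix each with equal numbers of naive CD4+ T cells, and restimulate on day five. Memory cells shift less under TGF-β blockade.
3. Obtain TGF-β reporter cells and sample throughout priming, including at mixing. Your ELISA, run on acidified samples, measures a total that stays flat.
4. Try reversing the early phenotype with active TGF-β1 at 20 ng/ml. Co-production should approach the 48 h level.
5. Try reversing the late phenotype with a TGF-β receptor II blocking antibody at 5 µg/ml. Expect co-producers to reach roughly two thirds.
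6. Present both the IL-17+ percentage and the ratio of double-positive to all IL-17+ cells.
7. Profile sorted IL-17+ cells. IL10, MAF and PTGDS suggest the non-pathogenic type, whereas IFNG, TBX21, IL1R1 and CXCL3 suggest the pathogenic type. Put less weight on GM-CSF.

If long priming still yields mostly co-producers, look for failed type I interferon signaling or too much IFN-β. Both stop TGF-β activation, and the latter also depresses the IL-17+ percentage.

These expectations have a narrow basis in monocyte-derived DCs with curdlan or killed Candida, so other DCs, receptors or live fungi need fresh time courses. Attach the priming time to every claim, and remember that markers cannot establish that cells cause disease.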